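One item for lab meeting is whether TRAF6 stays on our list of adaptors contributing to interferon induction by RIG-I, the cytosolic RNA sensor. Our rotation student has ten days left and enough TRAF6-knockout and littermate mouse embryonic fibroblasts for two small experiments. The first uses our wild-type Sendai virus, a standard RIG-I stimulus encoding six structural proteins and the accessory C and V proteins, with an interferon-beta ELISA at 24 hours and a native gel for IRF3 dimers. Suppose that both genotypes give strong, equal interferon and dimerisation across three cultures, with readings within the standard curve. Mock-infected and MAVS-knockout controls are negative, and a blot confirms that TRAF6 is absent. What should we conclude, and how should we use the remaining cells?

Your controls establish that the response runs through MAVS and that TRAF6 is gone, so a bypass pathway and an incomplete knockout are poor explanations for the equality. A saturated ELISA is also out, since the readings lie within the curve. What remains is whether cells that normally use TRAF6 could still give this result.

They could if other TRAFs cover for it, or if a strong infection lets a slower response catch up by 24 hours. An assay within range does not exclude a plateau in the cells themselves.

They could also do so if the virus has already disabled the TRAF6 route in your littermate cells. I know, as background, that Sendai C and V are interferon antagonists and that some related paramyxovirus V proteins interfere with TRAF6-dependent signalling. Whether that happens in these fibroblasts is uncertain, but you would then be comparing cells lacking TRAF6 with cells unable to use it. Strong interferon does not dismiss this risk, because the remaining routes could supply it equally in both genotypes. Every control would look just as you describe.

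That matters for choosing the last experiment. A Sendai titration could expose a plateau, but each infected cell would still make the antagonists. Another virus would bring its own, and a C/V-deficient stock would be hard to obtain and validate in ten days. A synthetic ligand removes viral proteins altogether.

I would therefore use the remaining cells to transfect short 5′-triphosphate double-stranded RNA into both genotypes, with the same readouts and the equivalent mock and MAVS-knockout controls. Use a short dose series reaching well below maximal induction, and harvest at about six to eight hours. A knockout deficit would support a contribution that the Sendai experiment concealed, though without proving antagonism. Equal responses would make me fairly confident that TRAF6 is individually dispensable in these cells, with redundancy still possible.

For lab meeting, report that TRAF6 is not required for the 24-hour response to wild-type Sendai, and keep it on the list pending the RNA result.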